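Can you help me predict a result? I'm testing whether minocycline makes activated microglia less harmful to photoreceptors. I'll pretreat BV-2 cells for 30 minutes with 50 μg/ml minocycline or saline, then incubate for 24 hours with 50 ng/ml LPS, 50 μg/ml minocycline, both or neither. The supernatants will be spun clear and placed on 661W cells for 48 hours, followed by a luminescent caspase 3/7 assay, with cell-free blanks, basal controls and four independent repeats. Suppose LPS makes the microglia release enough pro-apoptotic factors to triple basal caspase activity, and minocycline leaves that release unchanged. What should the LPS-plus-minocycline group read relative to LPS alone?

The obvious prediction is that both groups read about three times basal, since their supernatants contain the same pro-apoptotic factors.

However, spinning removes cells and leaves dissolved minocycline behind. Your 50 μg/ml is roughly 100 μM, and with no wash or dilution, the 661W cells will spend 48 hours in whatever remains. Even if most of it degraded during the first day, they would still receive a pharmacologically active dose. Minocycline can act directly on neuronal cells, including photoreceptors, to limit cytochrome c release and caspase activation. Only one of your two LPS groups carries it, so the effect does not cancel. The minocycline-only supernatant helps reveal toxicity, which is possible at this dose, but unstressed cells have little apoptosis to suppress, so it cannot exclude direct protection.

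To separate these effects, add minocycline to LPS-only supernatant after collection, matching the residual concentration as closely as you can. A similar fall in signal would point to an action downstream of the microglia. You could also wash the treated BV-2 cells and collect their secretions in drug-free medium.

As designed, you cannot expect equal readings. **LPS plus minocycline will probably read lower than LPS alone**, by an amount that needs measuring, even though microglial release is unchanged. That drop would not show that the microglia had become less harmful.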